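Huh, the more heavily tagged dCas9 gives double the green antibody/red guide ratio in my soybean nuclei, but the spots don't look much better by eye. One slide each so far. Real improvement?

Possibly, but one slide each can't establish it. A real doubling can look unimpressive, especially with autoscaled images, but slide variation can also produce that much. The ratio only means a useful improvement if green has risen relative to its background.

Start with the images you have, provided they were taken at identical settings without saturation. Outline the spots in the red channel, subtract nearby nuclear background, and examine each colour separately.

- If green has roughly doubled while red and background are steady, the extra tags are probably working. For ALFA tags detected with an Fc-fused nanobody and secondary, that is about what to expect from doubling six tags to twelve. Viewing both images with the same display range should make the gain clearer.
- If green has risen along with its background, you have more brightness but little extra contrast. Try half as much dCas9 and an extra wash, then titrate the antibody.
- If red has fallen while green is steady, the ratio is flattering the new protein. You may have more antibody per complex but fewer complexes bound, so check protein concentration and guide loading. Bleached red dye would give the same pattern. Very long arrays may also impair dCas9. Twelve ALFA tags at each terminus label more weakly and with more background than six at each, so cut back if yours is that long.

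Then repeat on three independent days, with two slides per construct from the same nuclear preparation each time. Match the proteins by molarity, use the same guide and antibody mixes, and measure about 30 nuclei per slide, chosen in DAPI. Compare the paired results by day, since nuclei on one slide aren't independent replicates. Include a no-guide slide for each protein, plus a slide without antibody to reveal green autofluorescence and bleed-through.

I'd adopt the new construct if it consistently gives higher spot intensity relative to background noise, or more of the expected foci per nucleus. Bright repeats may already be as easy to see as they can be, so try a weaker target or halve the exposure, where a real gain should be more obvious. If only the ratio improves, keep whichever protein is easier to make, and try tyramide amplification if you need much more signal.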